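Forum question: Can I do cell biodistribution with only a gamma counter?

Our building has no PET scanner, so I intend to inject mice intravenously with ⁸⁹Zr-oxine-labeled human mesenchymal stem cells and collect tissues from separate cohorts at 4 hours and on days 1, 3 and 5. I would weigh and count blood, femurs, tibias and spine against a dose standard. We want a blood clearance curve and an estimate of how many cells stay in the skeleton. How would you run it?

Best answer: A counter will work, but like a scanner it detects ⁸⁹Zr whether or not the metal is still in a cell. Escaped label circulates and lodges in bone, so your plan would overstate both quantities. The change that matters most is giving deferoxamine, which removes nearly all the false bone signal by about three days and lowers total blood signal around sixfold.

1. Grow labeled cells for five days with and without deferoxamine, measuring viability and the counts in cells and medium. Brief exposure does not strip live MSCs, but the effect of several days is unknown. If either viability or retention falls, try a lower exposure or establish tissue cell numbers by qPCR.

2. Give the main cohorts deferoxamine at 50 mg/kg intramuscularly, 30 minutes before the cells and then three times daily until collection. It will do little for your 4-hour samples. Don't substitute oral deferiprone or deferasirox, which only halve knee uptake of free zirconium, whereas deferoxamine leaves about a sixth. Deferiprone is the one to use for ⁶⁸Ga.

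3. Include unchelated mice at every collection time, so you can see how much signal the drug removes.

4. Inject additional mice with free ⁸⁹Zr, with and without chelator, to test clearance. Do not subtract what remains in them as your cells' background.

5. Flush the long bones and count marrow and bone in separate tubes. Correct for decay and express results as percent injected dose per gram.

6. Run human-specific qPCR on marrow and bone to confirm homing, since dead cells with intact membranes can still hold label.

7. Run qPCR on blood as well, converting with 100 × cells per gram ÷ cells injected. Compare areas under the two curves, because excellent correlation can coexist with a severalfold error.

Where the chelated counts and donor DNA roughly agree, report the chelated values. Where they diverge, use the qPCR numbers.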